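A fatty acid stirred into their food just before plating can leave lipid-deficient worms arrested, while the same dose of its methyl ester helps them develop. Possibly the ester crosses membranes better. With only the acid, I would have called that lipid irrelevant.

I've also been reading about chromosome mapping in fixed tissue. The enzyme MboI cuts DNA poorly in thick slices but well at about 10 µm, perhaps because it diffuses slowly through crosslinked material. In both cases, a suitable reagent may be stopping short of its destination.

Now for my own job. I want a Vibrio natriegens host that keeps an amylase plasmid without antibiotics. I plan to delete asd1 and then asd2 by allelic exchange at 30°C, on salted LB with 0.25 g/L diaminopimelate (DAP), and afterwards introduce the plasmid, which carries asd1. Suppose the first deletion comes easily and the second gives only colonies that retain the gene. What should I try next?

For one stage, survival depends on something supplied from outside, and a supplement that can't enter is as good as omitted. DAP is my fatty acid or MboI, and the cell envelope is what it must cross. Correctly edited cells would die for want of a wall precursor, and I would blame the editing. The easy first deletion would prove nothing about feeding, since asd2 still supports DAP synthesis.

In this species, added DAP doesn't appear to rescue lost synthesis, possibly through poor import, though the evidence is from one background. NT-CRISPR or richer plates are unlikely to help. I can't slice a living cell and know of no proven ester, so DAP must be made inside. I'll introduce the plasmid first, with asd1 expressed constitutively, a compatible origin and temporary marker, and none of the deletion's homology arms. Then I'll delete asd2, alongside an empty-vector strain on DAP. If feeding is the problem, PCR from outside the arms should find deletions only in complemented cells.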